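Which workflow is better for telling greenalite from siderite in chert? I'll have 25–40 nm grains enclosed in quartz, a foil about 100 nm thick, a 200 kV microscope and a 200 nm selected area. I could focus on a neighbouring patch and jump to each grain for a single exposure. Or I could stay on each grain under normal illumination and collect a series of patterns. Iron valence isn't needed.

Consider what else the aperture admits. Wherever a tiny crystal is embedded in a large one, most diffracted intensity comes from the surroundings, and electrons scattered by both appear at sums and differences of the two sets of reflections. Your grains make up only around 1% of the sampled volume. A single quick exposure will therefore show mainly quartz, plus extra spots that you could mistake for the mineral's.

Stay on the grain. It happens that quartz in these foils loses its diffraction faster than either candidate, and the double diffraction disappears with it. This is a working observation of unknown cause, so rehearse on an unimportant grain.

Get your calibration and texture pictures beforehand. Then light the whole selected area, without fully focusing the probe, and continue the series until the quartz has faded to a diffuse ring near 4 Å while sharp spots remain in their original positions. Only then tilt and take the pattern you will index. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å. For greenalite, view the plate edge-on and resolve spots 0.43 nm⁻¹ apart, so that you capture the roughly 23 Å superlattice alongside the 7.2 Å basal reflection.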